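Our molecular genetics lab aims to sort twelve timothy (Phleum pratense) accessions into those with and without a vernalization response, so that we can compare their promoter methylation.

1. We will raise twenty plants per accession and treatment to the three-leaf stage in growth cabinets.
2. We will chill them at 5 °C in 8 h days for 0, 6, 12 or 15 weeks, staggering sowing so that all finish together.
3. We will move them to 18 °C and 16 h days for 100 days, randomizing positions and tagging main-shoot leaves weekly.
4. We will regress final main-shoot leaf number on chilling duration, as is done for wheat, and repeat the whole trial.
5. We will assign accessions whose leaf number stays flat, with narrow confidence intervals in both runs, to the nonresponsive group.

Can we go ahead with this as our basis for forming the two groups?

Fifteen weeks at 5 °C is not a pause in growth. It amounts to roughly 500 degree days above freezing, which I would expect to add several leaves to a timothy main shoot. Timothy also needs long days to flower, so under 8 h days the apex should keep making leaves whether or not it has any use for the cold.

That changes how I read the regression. The count may partly reflect growth in the cabinet, which raises a more basic question. Does it track flowering in timothy at all? In wheat, a shoot that delays flowering keeps adding leaves. A perennial grass could instead put that growth into side tillers while its main shoot stalls. It might then head weeks later without cold, or never, and still show the same count. Narrow intervals and a second run would only confirm the flat line.

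I would not form the groups by step 5, because it risks calling responsive accessions nonresponsive. I would keep the trial and record days from transfer to heading and the proportion of plants heading by day 100, retaining those that never head. That also avoids having to account for leaves added in the cold. An accession is nonresponsive only if it heads as quickly and completely without chilling in both runs. If cold advances heading, increases it or is required for it, the accession is responsive. I would label both groups as applying to 16 h days, since longer days may substitute for cold.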